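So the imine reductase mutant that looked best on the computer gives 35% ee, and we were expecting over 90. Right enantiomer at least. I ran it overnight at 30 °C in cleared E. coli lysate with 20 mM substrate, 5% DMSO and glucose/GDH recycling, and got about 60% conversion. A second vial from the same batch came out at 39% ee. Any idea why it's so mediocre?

Most likely the mutant really is only modestly selective. The gap between 35 and 90% ee is about 1.3 kcal/mol, well within modelling error. Your two vials agree reasonably, but would share any problem with that batch.

The main alternative is background reduction diluting a good ee, particularly if the mutant expresses poorly. Lysate can contribute, and some GDH preparations reduce imines themselves. Run empty-vector lysate with the full recycling mix, the recycling mix alone, and the parent enzyme alongside your mutant. If either blank makes amine, purify the mutant or change the GDH, as appropriate.

Conditions come next. At 60% conversion you've made at least 12 mM gluconic acid, enough to acidify a weak buffer, so check the final pH and use 100 mM phosphate at pH 7 to 7.5. Sample at 1, 3 and 6 hours and overnight. Falling ee suggests drifting conditions, background taking over as the enzyme dies, or product racemisation.

The deciding experiment is purified mutant with 2 to 5 mM substrate, a slight excess of NADPH and 1% DMSO. If that also gives around 37%, it's the enzyme, and tuning conditions is unlikely to reach 90. I'd then screen your next 10 to 20 designs, or saturate two or three positions beside the substrate, with a commercial imine reductase panel as the fallback.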